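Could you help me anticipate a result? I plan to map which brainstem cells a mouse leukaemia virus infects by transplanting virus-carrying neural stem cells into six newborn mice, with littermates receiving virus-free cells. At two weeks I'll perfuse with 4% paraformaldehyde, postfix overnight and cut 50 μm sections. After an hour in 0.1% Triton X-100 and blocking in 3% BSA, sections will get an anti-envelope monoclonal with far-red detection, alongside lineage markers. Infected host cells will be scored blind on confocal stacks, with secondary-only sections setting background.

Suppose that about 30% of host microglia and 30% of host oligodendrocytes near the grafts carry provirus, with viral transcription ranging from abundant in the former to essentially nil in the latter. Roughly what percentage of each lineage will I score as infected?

Envelope staining works as a measure of infection in permissive cells, where an integrated provirus is transcribed and translated. The microglia here have that property, but the oligodendrocytes do not. With essentially no viral RNA, they make essentially no envelope and will look like their uninfected neighbours. Neither the virus-free grafts nor the secondary-only sections can reveal these false negatives.

Two smaller effects could shift the microglial count. Brief, mild permeabilisation may leave the centre of a 50 μm section poorly stained, lowering the score unless counting is confined to well-labelled depths. Conversely, microglia can engulf envelope-bearing graft debris, although the resulting puncta should usually be distinguishable from abundant cell-wide expression. Neither is likely to approach the difference caused by transcription.

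The expected scores are therefore roughly 30% of microglia, perhaps slightly fewer, and close to 0% of oligodendrocytes, despite equal proviral carriage. This would falsely suggest that oligodendrocytes are spared. The result should be reported as envelope expression. Mapping infection requires proviral DNA detection, by in situ hybridisation or PCR on sorted host lineages, using sequences that distinguish this virus from endogenous mouse retroviruses.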